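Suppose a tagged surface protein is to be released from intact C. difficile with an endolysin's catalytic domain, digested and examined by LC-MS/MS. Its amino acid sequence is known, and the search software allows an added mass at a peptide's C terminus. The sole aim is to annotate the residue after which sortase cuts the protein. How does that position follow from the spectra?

Most people would simply sequence the C-terminal peptide, and here that is right. Sortase replaces everything beyond its cut with wall material. The b ions therefore follow the known sequence up to the cut, while y ions carry the attachment.

Stems released from these cells by CD27L's catalytic domain lack L-Ala, and the main one matches an untrimmed tripeptide in mass. That matters when stem order is wanted, but either order leaves the protein ending at the same residue. Allow the added mass, read the ion series and report the last protein residue.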